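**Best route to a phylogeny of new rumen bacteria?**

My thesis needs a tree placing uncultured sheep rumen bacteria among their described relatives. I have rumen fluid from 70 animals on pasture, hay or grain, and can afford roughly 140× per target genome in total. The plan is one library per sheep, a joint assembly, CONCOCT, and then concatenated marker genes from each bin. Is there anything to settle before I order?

**Accepted answer:** Cut back to about 15 sheep, five per diet, or keep all 70 and replace CONCOCT with a count-based binner such as MetaGen.

Concatenation assumes that a bin's markers come from one organism. A mixed bin can land on the wrong branch with convincing support, and 2× per animal makes such bins more likely. CONCOCT clusters logged coverages as though they were Gaussian, but near zero those values are warped by random sampling and the pseudocount it adds.

Fifteen animals would give you around 9× each. Map their reads to the joint assembly one animal at a time, since a single pooled depth discards the differences that distinguish genomes. You might lose lineages carried by only a few sheep. If those are your priority, MetaGen's multinomial mixture uses the untransformed counts and can profit from the whole flock.

Not every lab sees this trade-off, so simulate a rumen community at your budget and check precision and recall under both designs. Screen the real bins for completeness and contamination before aligning anything.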